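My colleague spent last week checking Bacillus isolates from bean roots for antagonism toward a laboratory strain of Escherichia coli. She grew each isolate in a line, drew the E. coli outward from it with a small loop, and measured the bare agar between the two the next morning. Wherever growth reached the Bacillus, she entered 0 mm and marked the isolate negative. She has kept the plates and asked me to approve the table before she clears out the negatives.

Reread every negative streak from end to end against a control grown without Bacillus. An indicator can grow next to a producer yet be thinned or absent farther away, which is called a paradoxical zone. Her ruler stopped at the first growth, so such an isolate would get the same zero as an inactive one.

For each stretch, she should note normal, impaired or no growth, with its start and end distances from the Bacillus edge. End minus start gives the length, and complete and partial inhibition get separate totals.

Her present plates can only suggest candidates, because she has no controls and a loop deposits fewer cells as it travels. I asked her to repeat the negatives with a 0.5 McFarland suspension, swabbed evenly, alongside replicate Bacillus-free plates of the same medium and age. Swabbing some streaks inward will help, since depletion follows the stroke while inhibition keeps its position.

Evidence for the pattern is limited to Streptomyces against Klebsiella pneumoniae on ISP7, so her negatives may well stand. I will approve each one, for these conditions, once its whole streak matches evenly grown controls.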